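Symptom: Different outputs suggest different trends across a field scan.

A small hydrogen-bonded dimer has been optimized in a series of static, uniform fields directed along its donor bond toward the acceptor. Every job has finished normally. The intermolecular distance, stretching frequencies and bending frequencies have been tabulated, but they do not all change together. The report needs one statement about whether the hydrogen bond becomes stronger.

Likely cause: None of those outputs measures binding directly. Contact length can level off while attraction increases, and bends can shift either way as a bond strengthens. The contact force constant gives only local curvature.

Remedy: Keep one conformer throughout, with automatic reorientation off. Optimize each separate molecule, dipole aligned, in the same field as the dimer. This is essential because zero-field references mix the molecules' own stabilization into the answer. Obtain CCSD(T) energies at the basis set limit and report D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), noting that it includes deformation and reorientation. Rising D means strengthening.

Confirmation: Find the donor X–H stretch by its displacements and plot ν(F) − ν(0) against D. Compute the isolated donor's shift too, since the field moves it without any partner. Red shift and binding usually grow together above roughly 0.5 V/Å. Close to that field, a red shift can accompany flat or slightly reduced binding, and the energy takes precedence. The threshold is only loosely established, so add field points where your curve begins to rise.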